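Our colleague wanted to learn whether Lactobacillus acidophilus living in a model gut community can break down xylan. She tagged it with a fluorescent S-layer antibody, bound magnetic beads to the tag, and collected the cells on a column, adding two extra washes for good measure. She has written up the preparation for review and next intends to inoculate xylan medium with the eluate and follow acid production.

Trusting a specific antibody and generous washing is customary, but neither removes bacteria that are stuck to the target itself. Such passengers may number only around one per hundred target cells. If they digest xylan, however, this medium will favour them, and their acid will be credited to L. acidophilus.

She should repeat the preparation with one addition. Once antibody and beads are bound, she should wash the cells, take off all serum-containing liquid, and suspend the pellet in roughly 500 µL of 0.25% trypsin-EDTA. After 15 minutes at 37 °C, the sample goes onto the column for the usual washes and elution. Trypsin apparently cuts the proteins joining the species, while fluorescence and bead capture can remain intact. A second column would probably just recapture the same clumps.

Support for this treatment is limited to one strain and antibody, so she should process an undigested portion alongside and cut the incubation if yield suffers. The xylan assay should wait for plating and sequencing, since a cytometer scores a mixed clump as a single target.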